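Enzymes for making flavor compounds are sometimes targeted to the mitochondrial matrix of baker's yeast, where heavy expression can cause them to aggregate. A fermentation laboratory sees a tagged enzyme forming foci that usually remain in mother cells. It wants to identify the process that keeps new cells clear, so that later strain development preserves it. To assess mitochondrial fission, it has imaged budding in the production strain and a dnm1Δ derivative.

A useful mutant must lose fission while keeping roughly normal shape. The dnm1Δ derivative fails this requirement, because continued fusion forms nets in which aggregates accumulate. Its buds may be clear even if fission ordinarily protects them. This local accumulation also defeats normalization by mitochondrial volume.

Delete FZO1 in the existing derivative to obtain the tubular test strain. Starting from dnm1Δ avoids mitochondrial DNA loss. Build dnm1Δ mgm1Δ likewise, since its presumably divided matrix tests whether foci still meet from within. Verify that both have undividing tubules using frames ten seconds apart.

Express the enzyme from an inducible promoter for about 90 minutes, then record the number, spread and location of foci for at least as long. Count buds receiving foci among 150–300 cells per strain, comparing equal initial loads.

Delayed clustering with more affected buds suggests that fission and fusion together are worth preserving. These strains cannot separate the two, and Mgm1 also organizes cristae. Because the approach rests on one model protein, use the single mutant to check whether this enzyme favors nets.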